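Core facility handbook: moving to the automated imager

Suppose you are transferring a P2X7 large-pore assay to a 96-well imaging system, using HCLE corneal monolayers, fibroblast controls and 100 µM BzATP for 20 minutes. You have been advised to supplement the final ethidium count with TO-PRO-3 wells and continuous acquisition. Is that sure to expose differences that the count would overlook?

Yes. The count alone makes HCLE resemble fibroblasts, whereas these additions reveal its delayed ethidium entry and undetectable TO-PRO-3 uptake.

1. Image each dye in separate wells from stimulation onward, so that onset is captured.
2. Mask out shedding cells, because their TO-PRO-3 staining misrepresents the monolayer.
3. Run vehicle and selective antagonist wells, and validate the plate by confirming that fibroblast uptake of both dyes is blockable.
4. When only ethidium enters, remember that scarce pores could escape detection. Log the result for each dye without labeling the cells pore-positive or pore-negative.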